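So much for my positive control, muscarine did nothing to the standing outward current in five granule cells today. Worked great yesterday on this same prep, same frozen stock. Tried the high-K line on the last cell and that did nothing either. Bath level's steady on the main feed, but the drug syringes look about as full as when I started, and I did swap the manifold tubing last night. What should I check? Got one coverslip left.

Your drug lines probably aren't flowing. Full syringes and no response to high K point to last night's tubing swap.

With the coverslip out, open each line and watch for drips. An airlock is likeliest, so prime with a plunger until the bubbles clear. If it stays dry, look for a closed stopcock, tubing kinked or misseated in a pinch valve, or a wrong port. If it only stalls with the main feed running, match the reservoir heights. Confirm delivery to the chamber with dye, then rinse well.

On the last coverslip, try high K briefly first. Once the holding current shifts inward and recovers, apply muscarine. If the lines won't cooperate, run both through the main feed. Only suspect the muscarine if high K works and it still doesn't.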